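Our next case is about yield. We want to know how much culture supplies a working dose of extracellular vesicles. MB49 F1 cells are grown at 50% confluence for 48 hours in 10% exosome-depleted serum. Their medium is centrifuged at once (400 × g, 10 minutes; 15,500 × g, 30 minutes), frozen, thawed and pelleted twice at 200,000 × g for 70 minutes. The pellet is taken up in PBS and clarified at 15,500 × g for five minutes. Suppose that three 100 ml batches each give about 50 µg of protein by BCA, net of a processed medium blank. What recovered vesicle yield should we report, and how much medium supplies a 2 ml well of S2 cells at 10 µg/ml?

I'll follow the vesicles from the flask to the assay. The medium holds whatever was released and not taken back up over 48 hours. The first spin removes cells, and the second removes debris along with many large vesicles, so the material going forward is mainly small vesicles and soluble protein.

Could broken cells inflate the result? That would be serious if cells were frozen in the medium and burst on thawing, but here they are removed beforehand. Subconfluent cultures in serum should also have little death. Most soluble protein that does leak stays in the supernatant at the first ultracentrifugation and is diluted again at the second, while the processed blank accounts for serum carryover. Some nonvesicular protein will remain, but it would have to be half the total to make the dose wrong twofold, and nothing here suggests lysis on that scale.

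Then I consider losses. Freezing may rupture some vesicles, each pelleting leaves some behind, and the final clarification discards any clumps that failed to resuspend. Together these could be substantial, so I couldn't use the result as a measure of total secretion. However, they all occur before the BCA reading, which is made on the same clarified suspension that will be dosed. The 50 µg therefore already reflects them, and no recovery correction is needed.

I would report a recovered yield of about 50 µg of vesicle-preparation protein per 100 ml, or 0.5 µg per ml of conditioned medium, by blank-corrected BCA. A 2 ml well at 10 µg/ml needs 20 µg, which takes about 40 ml of medium processed this way. Each 100 ml batch supplies two and a half doses, meaning two full wells with about 10 µg left for assays and pipetting losses.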